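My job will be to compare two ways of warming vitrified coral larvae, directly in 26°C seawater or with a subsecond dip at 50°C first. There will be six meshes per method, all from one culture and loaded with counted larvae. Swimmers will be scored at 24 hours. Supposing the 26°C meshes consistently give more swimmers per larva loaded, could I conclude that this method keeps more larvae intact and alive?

My first thought is that briefly active but dying larvae could flatter one method, but waiting 24 hours takes care of those that fail overnight.

The harder problem is that I'd be ranking treatments by a number that damage could push either way. Killing an individual removes one from the tally, while splitting it into viable parts adds to it. When treatments differ in how much splitting they cause, the rougher one can come out ahead.

Coral larvae can apparently fracture during vitrification and warming, and the pieces can look and swim like perfectly good little larvae. Extra swimmers at 26°C could mean less death or more breakage, so I might recommend the more destructive method. I can't assume that the hot dip prevents it either. Swimmers can be half the normal volume or less after both methods, and the evidence is too thin to rank them.

The counts alone would therefore tell me only which method yields more swimmers. To go further, I'll keep untreated and cryoprotectant-only larvae from the same culture at the same age. I'll score only bodies that move forward and match the controls in shape, then photograph an unbiased sample of about 100 per group. With b and c as the long and short half-axes, volume is (4/3)πb²c. Each method gets a histogram and a median volume ratio beside its percentage. I'll claim better whole-larva survival at 26°C only if its extra swimmers are also comparable in volume to the untreated controls.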